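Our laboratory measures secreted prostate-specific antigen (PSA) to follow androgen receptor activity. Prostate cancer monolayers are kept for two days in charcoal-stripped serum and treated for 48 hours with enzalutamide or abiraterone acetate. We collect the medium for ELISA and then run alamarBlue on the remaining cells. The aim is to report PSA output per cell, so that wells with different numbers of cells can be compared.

Dividing PSA straight by fluorescence could exaggerate how much the drugs suppress secretion. In these cultures, both can raise the dye signal with increasing dose while DNA and ATP remain steady or drop a little. The denominator then grows without any extra cells.

1. Normalise PSA to DNA or direct counts. This choice matters most, because neither depends on how actively cells reduce dye.
2. Before using alamarBlue alongside them, titrate seeding density and incubation time, starting from 3% reagent for two hours. Readings outside the linear range distort every ratio.
3. Run vehicle in both complete and stripped serum, and compare treatments with the latter. Stripping alone depresses fluorescence, DNA and ATP, and that loss must not be credited to the drug.
4. Set up drug and dye without cells to detect direct reactions. Continue even if these wells are clean and the untreated standard curve is straight, since neither tests treated cells.
5. Collect fluorescence, DNA and ATP from matched wells at all doses, and look at the cells. The bias can grow with concentration, so one dose cannot stand for the rest.
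6. Subtract blanks and convert each measurement to a fraction of vehicle. Work out R = relative fluorescence / relative DNA. The dye inflates the DNA-based cell estimate by 100 × (R − 1) percent, and relative PSA per cell comes out too low by a factor of R.
7. Repeat in independent experiments to exclude plate noise. Record a persistent R above one as raised reducing activity per unit DNA. Growth requires higher DNA or counts, and death requires its own assay.
8. Recheck whenever the drug, line, serum, exposure time or culture format changes. The effect is known from only one laboratory's work, so a correction factor cannot safely be borrowed.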